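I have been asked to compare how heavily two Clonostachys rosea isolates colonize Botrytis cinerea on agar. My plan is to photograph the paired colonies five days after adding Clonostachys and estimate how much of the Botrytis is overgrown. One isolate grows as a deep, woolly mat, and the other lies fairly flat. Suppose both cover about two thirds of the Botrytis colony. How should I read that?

I could say that they spread about equally. But my camera measures neither thickness nor buried growth, so I couldn't say that they colonize equally.

A Trichoderma strain with thicker aerial growth can colonize more heavily at the same apparent coverage. That rests on thin evidence from T. guizhouense against Alternaria and some Fusarium species, so for my fungi it is a risk to check.

I need three or four plates per isolate. I'll photograph them and run image analysis, which might catch differences that I miss by eye. Then I'll harvest each whole Botrytis colony with its overgrowth, extract the DNA, and count Clonostachys copies by absolute qPCR against standards of known copy number. First I must validate the assay, including that the primers ignore Botrytis.

Spores and dead cells also carry DNA. If extra copies coincide with sporulation, I'll repeat with an earlier harvest before crediting hyphae.

If counts and coverage agree, I'll use photographs for these isolates on this host at day five. Otherwise, I'll report both.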